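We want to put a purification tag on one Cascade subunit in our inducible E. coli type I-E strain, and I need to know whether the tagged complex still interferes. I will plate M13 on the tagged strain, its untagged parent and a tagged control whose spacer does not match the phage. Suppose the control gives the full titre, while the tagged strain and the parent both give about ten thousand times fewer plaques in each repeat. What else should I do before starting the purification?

The usual first move is to compare plaque counts with those on a nontargeting control, and here that answers your question.

Plaquing becomes misleading when a variant shows no protection and someone concludes that it cannot interfere. In E. coli type I-E, a weakened variant can permit normal plaque formation and still reduce transformation by a target plasmid about tenfold. That is an error of overlooking weak activity. Your tagged strain would be suppressing plaques by four orders of magnitude, so its activity is already in plain view, whatever makes plaques insensitive to weaker complexes. The control carries the same tag and gives the full titre, which ties the protection to the matching spacer.

Calculate the efficiency of plating in the normal way, dividing the titre on each targeting strain by the titre on the nontargeting control. Report the tagged and untagged values side by side. With the counts you describe, state that the tagged complex retains strong interference against M13, and start the purification with that construct.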